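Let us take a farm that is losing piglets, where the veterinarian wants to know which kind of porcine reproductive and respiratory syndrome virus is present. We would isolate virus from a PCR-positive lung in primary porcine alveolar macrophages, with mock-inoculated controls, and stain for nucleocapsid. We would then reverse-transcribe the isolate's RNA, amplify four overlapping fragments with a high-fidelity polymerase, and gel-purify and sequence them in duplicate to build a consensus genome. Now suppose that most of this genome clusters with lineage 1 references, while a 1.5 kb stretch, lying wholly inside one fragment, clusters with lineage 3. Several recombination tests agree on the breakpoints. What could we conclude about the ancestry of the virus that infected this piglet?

The viral polymerase can switch templates when two strains infect one cell, producing a genome whose regions have different ancestries. We detect this as an abrupt change in which references the sequence most resembles. Because both breakpoints lie inside one amplified fragment, we have not created the pattern by joining fragments from different viruses.

Could growth in macrophages have misled us? A brief isolation in the virus's natural host cell might introduce a few scattered substitutions, but a 1.5 kb stretch needs roughly a hundred or more specific changes to resemble another lineage. Culture might favour one variant, but that variant would still have come from the lung. For a new recombinant to dominate, both parents would have to be present, recombine and be outgrown during isolation, which is much less likely.

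We can therefore conclude that the piglet carried a recombinant virus, with a lineage 1 backbone and a segment acquired from a lineage 3 virus. The exchange occurred somewhere in its ancestry, not necessarily on this farm.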